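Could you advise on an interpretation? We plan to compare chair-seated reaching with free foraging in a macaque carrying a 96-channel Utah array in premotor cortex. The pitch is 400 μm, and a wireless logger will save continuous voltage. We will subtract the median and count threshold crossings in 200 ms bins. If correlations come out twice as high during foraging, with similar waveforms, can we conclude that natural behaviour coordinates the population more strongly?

Your comparison assumes that the counters make their mistakes independently in both settings. When counters are exposed to one fluctuating background, they make some of their mistakes simultaneously, and their totals rise and fall together. A change in that background can then pass for a change in the things being counted.

The counters here are electrodes, and foraging may bring more electrical pickup from chewing and movement. Any part that reaches the array unevenly escapes the median. That would favour the very result you describe: with Poisson-like counts, going from no shared artifacts to ten percent takes a correlation of 0.10 to about 0.19, without any change in the neurons.

Neither 400 μm spacing nor normal waveforms rules out this inflation by coincident crossings. Its size is not well established, so measure the fraction of crossings within ±0.5 ms of a partner's in each setting, against a chance level of the partner's rate times 1 ms.

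Apply ZCA whitening across channels before detection. Flag events over 3σ in a preliminary whitened copy, omit those times when recalculating the background covariance, and use the resulting matrix on all the median-subtracted voltage. Try a negative threshold of 6σ. Call the difference neural only if it persists at matched rates, with coincidences near chance in both settings.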